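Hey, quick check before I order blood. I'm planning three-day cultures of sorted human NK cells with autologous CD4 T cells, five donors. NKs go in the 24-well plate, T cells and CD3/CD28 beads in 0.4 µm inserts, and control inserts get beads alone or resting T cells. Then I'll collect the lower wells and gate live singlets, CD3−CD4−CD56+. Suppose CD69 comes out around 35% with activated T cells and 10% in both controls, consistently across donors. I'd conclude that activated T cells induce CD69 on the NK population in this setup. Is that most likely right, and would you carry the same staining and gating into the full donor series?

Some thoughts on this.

Could anything but a soluble signal reach the NK cells? T cells and standard activation beads are several micrometres across, roughly ten times the pore size or more. They should stay in the insert. Cytokines are a few nanometres across and can diffuse a millimetre within hours. Three days is ample for IL-2 and other products to arrive and induce CD69. The controls cover the beads themselves and the mere presence of T cells.

Could selective survival fake the result? I start with 100 NK cells, ten of them positive. To reach 35% through death alone, the 90 negatives must fall to about 19 while every positive survives. That is roughly 80% selective loss in the wells with the best cytokine support, which seems unlikely. What about outgrowth? The positives would need to expand nearly fivefold while the negatives stood still. Resting NK cells usually take a couple of days to start dividing, so induction fits much better.

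Would activation push the cells out of the gate? Cytokine stimulation generally maintains or raises CD56. CD16 can be shed, but this gate doesn't use it. Activated NK cells can acquire some CD4, though I'd expect few to do so in three days. Excluding them would probably shrink the difference slightly. Could T cells left over from the sort matter? They should be rare, they can't touch the beads, and the CD3 gate removes them.

Does the claim outrun the design? It says only that activated T cells induce CD69 in this setup. It names no cytokine and makes no claim about killing. A consistent 25 point rise across five paired donors would support it well.

So yes, I think your conclusion is very likely right. I'd order the blood and carry the same staining and gating into the full series.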